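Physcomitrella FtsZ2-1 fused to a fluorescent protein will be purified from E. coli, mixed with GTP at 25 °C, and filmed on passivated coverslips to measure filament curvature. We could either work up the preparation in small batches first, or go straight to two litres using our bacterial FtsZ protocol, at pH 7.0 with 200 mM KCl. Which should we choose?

The second route stakes everything on conditions established for a distant relative, and solubility often fails to carry over between homologues. You could end up filming bright clumps and blaming the fluorescent label.

Untagged Physcomitrella FtsZ2-1 and FtsZ1-2 aggregate at neutral pH and higher salt, but assemble at pH 10. The cause is unknown and a fusion may differ, so start small.

1. Purify a trial batch in 50 mM glycine-KOH pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol.
2. Exchange aliquots into your usual buffer and into sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol.
3. Centrifuge, then compare soluble protein and fluorescence.
4. Scale up under conditions where 7.5 µM fusion stays dissolved and forms filaments only after receiving 5 mM GTP.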